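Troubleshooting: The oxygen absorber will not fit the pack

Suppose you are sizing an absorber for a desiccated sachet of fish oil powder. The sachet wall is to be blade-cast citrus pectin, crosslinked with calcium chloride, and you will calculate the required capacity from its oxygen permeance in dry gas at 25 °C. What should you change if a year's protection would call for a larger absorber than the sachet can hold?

The detail to notice is the chloride. At an unchanged calcium level, it leaves a dry pectin film more open to oxygen than propionate or acetate does, and absorber demand rises with that ingress. Adding more of it risks cracks.

Recast with calcium propionate, using 354 mg of the anhydrous salt (1.9 mmol) per 3.0 g pectin. Calcium acetate monohydrate, at 335 mg, is the second choice. Film strength stays similar.

The improvement is known for a single citrus pectin under dry conditions, and it is not consistent from lab to lab. Before ordering absorbers, measure at least four separately cast films of the new recipe against four with equimolar chloride, at the humidity the wall will experience. Compare permeance × thickness. If the gap is within the scatter, eliminate pinholes, cracks, cell leaks and the instrument's lower limit before going back to chloride.

Switch salts if the gap is clear and in the new salt's favour. Then calculate capacity as measured permeance × wall area × oxygen partial pressure difference × storage time, add the oxygen sealed in at packing, and choose an absorber that exceeds the total.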